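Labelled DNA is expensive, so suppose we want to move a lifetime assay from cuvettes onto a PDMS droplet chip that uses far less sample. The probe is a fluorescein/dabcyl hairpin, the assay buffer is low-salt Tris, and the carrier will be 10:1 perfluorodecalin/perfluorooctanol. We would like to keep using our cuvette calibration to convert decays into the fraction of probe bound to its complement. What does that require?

Begin with the signal. A decay is a sum of terms, I(t) = Σ aᵢ exp(−t/τᵢ), whose lifetimes reflect the dye's surroundings and its distance from the quencher. A calibration therefore transfers only if each form of the probe decays alike in both formats.

At low salt, the hairpin fails this requirement, because its decay in these droplets departs from the cuvette decay. Varying salt in a cuvette reveals nothing, as the decay there stays the same. At 150 mM NaCl, hairpin and duplex each match across formats.

Why should droplets matter? A sphere's surface per volume is 3/r, so tiny droplets have a great deal of water-oil interface. That is the probable cause, although material from the oil, chip or tubing might be acting on the DNA or dyes instead. The choice of buffer is the same either way.

Finally, merged streams take the flow-weighted average of their salt concentrations, so a salt-free inlet would undo the remedy. Supply every inlet with 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and use a cuvette calibration made in that buffer.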